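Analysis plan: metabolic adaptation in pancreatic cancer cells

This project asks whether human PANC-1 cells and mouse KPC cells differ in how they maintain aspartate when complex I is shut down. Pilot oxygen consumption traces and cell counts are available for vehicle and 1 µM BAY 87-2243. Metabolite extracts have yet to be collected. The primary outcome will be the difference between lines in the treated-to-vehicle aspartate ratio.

We will first find each line's lowest dose that abolishes maximal respiration, titrating to at least 20 µM. The FCCP rate minus the rotenone/antimycin rate must approach zero relative to vehicle. Mouse cells may need around twentyfold more of this drug, although evidence is sparse, so a shared dose could make incomplete blockade resemble metabolic adaptation.

Whatever its size, a dose will qualify only if it spares the growth of isogenic NDUFS3 knockouts over 72 hours with pyruvate and uridine. Aspartate will then be compared at each line's qualifying dose.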